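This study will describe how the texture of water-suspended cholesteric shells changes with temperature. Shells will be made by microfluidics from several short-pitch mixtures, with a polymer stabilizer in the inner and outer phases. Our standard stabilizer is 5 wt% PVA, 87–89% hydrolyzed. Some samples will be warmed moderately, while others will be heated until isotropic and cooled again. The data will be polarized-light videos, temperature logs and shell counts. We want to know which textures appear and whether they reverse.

Stabilizers will be assigned by thermal program. Using the standard grade throughout could destroy the cooling samples, because shells in 80–89% hydrolyzed PVA can withstand heating but rupture within seconds of leaving the isotropic phase.

First, we will measure each mixture's clearing onset, Tc, and mark every program that crosses it.

Second, those programs will use 5 wt% PVA of at least 98% hydrolysis in both aqueous phases, dissolved at 90–95 °C. We expect tangential anchoring up to clearing with 99+% material, and at most a few focal conic domains on the thin side with 98%. A missing anchoring switch will therefore not be attributed to the mixture alone.

Third, programs examining that switch will stay below Tc and use partially hydrolyzed PVA or 1 wt% Pluronic F-108 or F-127. We will record its onset, Tt, and calculate (Tt − Tc)/Tc in kelvin. Rough planning values are −0.004, −0.02 and −0.04, respectively.

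Fourth, a small sample of each formulation will undergo its full program, approaching Tc at about 0.3 K/min. Filming will begin before cooling. Survival will be the intact count after cooling divided by the count before heating, since a count taken while hot misses the dangerous stage.

Fifth, we will score how birefringence returns. Isolated bright islands tend to accompany failure, whereas an even rise accompanies survival. If shells burst, we will increase hydrolysis before changing the ramp. Increasing chain length is no substitute.

Finally, optical recovery will be scored separately from survival. Cleared shells should show an irregular fan texture that relaxes very slowly, so uniformly reflecting references will be produced and annealed without ever clearing.

The basis for these choices is qualitative and limited to one mixture family. Rupture may be milder with other liquid crystals or 1 wt% PVA, and tolerance of repeated cycling is unproven. We will therefore count survivors for every formulation after every cycle.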